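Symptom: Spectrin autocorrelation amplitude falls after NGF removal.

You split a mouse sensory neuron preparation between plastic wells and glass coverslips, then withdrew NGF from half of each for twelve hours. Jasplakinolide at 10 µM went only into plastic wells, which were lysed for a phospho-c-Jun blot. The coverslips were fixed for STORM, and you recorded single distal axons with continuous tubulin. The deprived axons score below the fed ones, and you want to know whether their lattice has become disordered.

These scores arise from counting spectrin localizations along an axon and comparing that profile with shifted copies of itself. Evenly spaced bands give a peak near 190 nm and a trough near 95 nm, and the difference shrinks as the spacing becomes irregular.

The average can also shrink when segments contain no spectrin. This is a concern in axons exposed to 10 µM jasplakinolide, which can have empty stretches between well-ordered regions and therefore need their coverage measured separately. In your experiment, the drug went only to cells used for the blot. The imaged axons underwent early NGF withdrawal alone, which does not reduce spectrin coverage. Their continuous tubulin argues against fragmentation, and their distal position avoids the region where healthy axons may score poorly.

Action: Accept the usual reading that the lattice has lost order. Keep your per-axon amplitudes, compare fed and deprived coverslips across independent preparations, and state the time point and sampling position. No correction for missing spectrin is needed.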